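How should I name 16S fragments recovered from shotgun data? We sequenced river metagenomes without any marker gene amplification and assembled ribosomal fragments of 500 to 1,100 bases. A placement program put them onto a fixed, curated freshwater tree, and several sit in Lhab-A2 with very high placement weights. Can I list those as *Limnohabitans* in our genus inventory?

You need another check first. Shotgun sequencing avoids 16S primer bias, but your names still depend on the reference alignment. Placement weights assume that alignment and its tree are right. Among such similar genera, slight misalignment can join separate lineages, and Lhab-A2 seems to hold both a *Limnohabitans* lineage, LimD, and a *Polaromonas*-related one.

Rebuild the backbone. Take references from throughout the tribe and near-complete genes from cultivated members of each nearby genus, including *Limnohabitans*, *Polaromonas*, *Curvibacter* and *Rhodoferax*. Ungap them and run MAFFT on these and your fragments together. After model selection, estimate both likelihood and Bayesian trees.

Because your fragments cover different stretches, repeat with the alignment cropped to each stretch, and run the original alignment for comparison. Accept the genus when a fragment stays in a supported LimD clade across lengths after realignment. It should also carry the R-BT065 and Rho-BAL47 targets wherever it spans those sites. Otherwise, list the family and tribe.

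LimD was defined only from environmental sequences, so describe these as phylogenetic assignments.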